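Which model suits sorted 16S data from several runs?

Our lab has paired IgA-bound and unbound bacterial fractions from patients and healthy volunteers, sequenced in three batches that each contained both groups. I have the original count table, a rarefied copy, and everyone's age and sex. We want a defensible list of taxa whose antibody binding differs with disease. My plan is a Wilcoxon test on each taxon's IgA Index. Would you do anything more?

Yes. Above all, use the original table to compute each person's depth imbalance, d = log2(bound reads / unbound reads). Rarefying equalizes totals, yet the index can still track d. A Wilcoxon test could mistake that for disease.

Plot d by group and batch. If patients and volunteers hardly overlap, no model can untangle it, and you should resequence or report the confounding.

Otherwise, drop taxa missing from at least 75% of samples in any batch. Run PERMANOVA on Euclidean distances between index profiles, entering d and batch before group, and permute within batches for the group test. This check matters because neither the direction nor the usual size of the bias is known.

Next, fit index ~ group + d + batch + age + sex for each taxon, with false discovery rate control. Bootstrap the hits, since the scores are far from normal, and look for a consistent direction across batches.

Finally, show estimates with and without d. Real coating differences could also shift read yields, so compare d with your sorted cell counts and IgA+ percentages.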